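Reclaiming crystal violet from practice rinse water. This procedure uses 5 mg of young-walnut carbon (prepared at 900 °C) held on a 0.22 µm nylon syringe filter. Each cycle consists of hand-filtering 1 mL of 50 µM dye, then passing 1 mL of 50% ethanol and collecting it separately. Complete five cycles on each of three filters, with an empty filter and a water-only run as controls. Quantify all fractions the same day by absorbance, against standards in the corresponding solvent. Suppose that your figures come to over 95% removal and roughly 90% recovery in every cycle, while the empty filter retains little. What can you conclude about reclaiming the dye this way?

Each cycle delivers about 20 µg of dye to 5 mg of carbon, a modest load of roughly 4 mg/g. The empty filter retains little, so the carbon is responsible for the removal, and standards in the matching solvent account for the effect of ethanol on absorbance.

Could the eluted material be something other than crystal violet? Cleaving the dye, or converting it to its leuco or carbinol form, would destroy the violet colour, so those products could not supply a 90% recovery. A coloured product would require a change such as extensive demethylation, and brief contact with carbon and aqueous ethanol at room temperature is very unlikely to cause that. Ethanol simply weakens the adsorption and redissolves the dye. The small shortfall is most likely dye left in the pores or the filter.

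You can conclude that the method works at this scale. The carbon removes over 95% of the crystal violet, returns about 90% in 50% ethanol at nearly its starting concentration, and can be used for at least five cycles without evident loss of performance.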